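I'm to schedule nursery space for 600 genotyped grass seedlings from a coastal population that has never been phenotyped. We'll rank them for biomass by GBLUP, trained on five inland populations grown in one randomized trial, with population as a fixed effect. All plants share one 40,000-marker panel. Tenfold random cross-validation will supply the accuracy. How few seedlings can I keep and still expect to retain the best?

Mismatched genotyping would be the usual worry, but there's only one panel.

What bothers me is that I'd be measuring accuracy in familiar groups and spending it in an unfamiliar one. Random folds leave members of every group in training, so they can't reveal whether a model travels badly. And one that absorbs group means may travel badly, probably because differences between groups carry information about the alleles segregating in a new one.

Here the population term would discard the inland contrasts, and the coastal seedlings have no records of their own to compensate. Their order could suffer while cross-validation looked fine. I'd book too little space and throw good plants away.

So the model comes before the bench count. A population factor can cost accuracy within an absent population, often modestly, and substituting fixed principal components occasionally costs far more. Labs disagree on this, so I'll check our material. I'll adjust biomass for blocks, preserve population differences, and fit only an intercept, with a relationship matrix covering inland and coastal plants. Then I'll omit each inland population in turn and correlate predictions with phenotypes inside it, restoring the factor only for consistent gains. I'll size the nursery from those accuracies, allowing for the worst.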